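A synthetic chemist naturally assumes that a reagent for removing methyl groups will leave the molecular skeleton intact. Yet heat certain linked rings bearing two methylated sulfurs with thiolate, and one sulfur departs while the other closes a new ring. The methyl signals disappear just as hoped, so the wrong product is easily accepted. What carries beyond chemistry is that severe conditions can create something unplanned that gives the expected signal.

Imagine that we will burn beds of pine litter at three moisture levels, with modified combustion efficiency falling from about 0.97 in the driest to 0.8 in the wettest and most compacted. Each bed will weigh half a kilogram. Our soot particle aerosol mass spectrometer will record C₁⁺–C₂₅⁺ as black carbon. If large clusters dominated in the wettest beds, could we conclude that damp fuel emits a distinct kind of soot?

Ask what the particles go through before we see them. They meet a powerful energy source, and so an unfamiliar form may have originated inside the apparatus. The laser stands where the hot reagent stood. The organics from smoldering are the susceptible compound, and the unexpected ring has its counterpart in what is probably char. We could end up announcing a new soot while overstating black carbon roughly tenfold.

Charring is unproven, and the evidence covers few burns. Still, clusters from C₅⁺ upward, especially C₅⁺, can form about 90% of the smoldering signal, and excluding them restores agreement with thermal-optical ratios. So assign only C₁⁺–C₄⁺ to black carbon at every moisture level. Base the ionization efficiency on those ions, divide by organic aerosol from the same laser-on periods, and check your wettest and driest beds against filters.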